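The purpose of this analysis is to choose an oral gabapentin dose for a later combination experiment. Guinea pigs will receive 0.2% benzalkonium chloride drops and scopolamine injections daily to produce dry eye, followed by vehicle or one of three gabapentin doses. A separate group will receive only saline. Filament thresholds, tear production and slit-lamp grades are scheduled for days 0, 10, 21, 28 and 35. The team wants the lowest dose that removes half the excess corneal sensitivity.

Day 21 will serve as baseline. Day 10 readings will describe injury only, because corneas are then nearly anesthetic and become hypersensitive afterward despite continued exposure. Changes calculated from day 10 could make an effective dose appear to increase pain.

Allocation will require largely resolved ulcers and edema, persistent dry eye signs, and sensitivity above saline values. Animals falling short will receive a welfare review and later retesting. Gabapentin will run from day 22 through day 35 alongside both inducing agents.

The fraction of excess sensitivity removed will be (V − T)/(V − S), where V, T and S are mean day 35 filament lengths for vehicle, treated and saline animals. Eyes will be averaged within animals. We will report confidence intervals and flag readings at the 60 mm ceiling.

We will select the lowest dose reaching 0.5 without sedation or corneal deterioration, since either can suppress blinking. No dose will be selected unless vehicle animals remain hypersensitive.

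Support for this schedule comes from a single laboratory, so the allocation criteria take precedence over the date.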